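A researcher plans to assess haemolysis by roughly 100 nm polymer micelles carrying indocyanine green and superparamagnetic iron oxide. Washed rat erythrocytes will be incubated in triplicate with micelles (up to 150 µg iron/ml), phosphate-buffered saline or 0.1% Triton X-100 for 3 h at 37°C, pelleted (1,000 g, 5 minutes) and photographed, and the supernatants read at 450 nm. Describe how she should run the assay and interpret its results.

Haemoglobin released from burst cells stays in the supernatant while intact cells pellet. The micelles stay there too, because five minutes at 1,000 g barely moves 100 nm particles, even with iron oxide inside. Iron oxide absorbs strongly at 450 nm, and 150 µg iron/ml could contribute roughly 1 to 3 absorbance units per centimetre. A fully lysed 2% cell suspension gives roughly 6 before dilution, so about 0.3 would already mimic 5% haemolysis. Harmless micelles would thus appear dose-dependently haemolytic, and their brown-green colour would also confound the photographs.

Some released haemoglobin could instead adsorb to particles or oxidise. This is probably a smaller error, but adsorption matters if the micelles are removed before reading, because bound haemoglobin leaves with them.

She should therefore prepare cell-free micelle blanks at every concentration, incubated and spun identically, and dilute everything equally into the linear range. With all readings zeroed on buffer, percentage haemolysis is 100 × (sample − matched micelle blank − saline control)/(Triton control − saline control). Adding micelles to a known, low concentration of lysate will check recovery. If the background swamps that signal, or micelles pellet with the cells and cause over-subtraction, she should clear the cell-free supernatant by high-speed centrifugation, recheck recovery and measure the haemoglobin bands near 540 and 577 nm. Only corrected values, conventionally judged against about 5%, indicate whether the micelles damage cells. Raw absorbance at 450 nm or a coloured supernatant does not.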